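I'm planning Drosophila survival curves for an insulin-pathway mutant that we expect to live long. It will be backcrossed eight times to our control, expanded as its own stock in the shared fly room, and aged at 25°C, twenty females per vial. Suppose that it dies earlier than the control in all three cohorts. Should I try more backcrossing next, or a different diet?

Consider what all three cohorts would share: one mutant stock and one control stock, each presumed normal apart from your gene. Stocks acquire things that nobody chose, and their effects get credited to the mutation. In C. elegans, the stock-center ceh-17 mutant sleeps about normally around moulting, yet outcrossing reveals a deficit that its background was hiding.

Backcrossing handles that sort of passenger, but flies also pass on infections through feces. If only your mutant carries one, it could bury a real benefit on either diet, and you would call the mutation harmful.

I would look next for Nora virus, which is common, usually symptomless, and probably shortens life. It can mislead in either direction: an infected control can make an isogenic mutant look 30–60% longer-lived. Test both stocks by RT-qPCR, using flies at least three weeks old. If either is positive, soak embryos of both in 3% bleach for three minutes and rinse twice in distilled water, a minute each. Let bacteria return from fresh food, never from untested flies' feces. Allow two generations, retest, and repeat the curves, handling clean lines separately. Test aged flies from every cohort too, because cleaned stocks get reinfected.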